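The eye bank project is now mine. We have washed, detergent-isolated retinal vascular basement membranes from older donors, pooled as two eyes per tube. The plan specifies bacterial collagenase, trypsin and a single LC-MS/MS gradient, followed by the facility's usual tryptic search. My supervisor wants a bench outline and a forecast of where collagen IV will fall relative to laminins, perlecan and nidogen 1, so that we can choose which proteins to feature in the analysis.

I should forecast collagen IV as a major signal and keep the whole digest. My working estimate is between an eighth and a fifth of matrix peak area. That would put it several times above nidogen 1 and probably above perlecan, though the combined laminins may exceed it.

Reasoning only from the helix would make me guess far too low. The search will miss most collagenase fragments, but every chain also ends in a resistant NC1 domain. Those domains probably produce enough strong tryptic peptides to give a large area despite sparse coverage. This mechanism is unproven, so I will map where our signal comes from.

My outline is as follows.

1. I will suspend each pool in 150 µL PBS, add 50 µL of collagenase at 1,000 U/mL, and incubate at 37°C for 24 hours.
2. Keeping all the liquid, I will reduce, alkylate and add trypsin overnight.
3. I will verify complete dissolution by spinning and microscopy, because neither enzyme achieves it alone.
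4. I will desalt everything and make three injections of 2 µg each.
5. After the tryptic search, I will drop cellular contaminants and calculate 100 × protein peak area / total matrix peak area for each chain and family.
6. I will check for about two parts collagen IV α1 to one part α2, and for broadly similar laminin α5, β2 and γ1 signals. Our replicates will define how close is close enough.

If collagen IV comes out low, I will revisit solubilization and the NC1 peaks first. An undetected collagen IV α5 chain would not persuade me that we had found unusual trimers.

I will tell my supervisor that the forecast rests on sparse evidence without absolute standards. It predicts instrument signal, and the membranes may hold more collagen than that signal suggests.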